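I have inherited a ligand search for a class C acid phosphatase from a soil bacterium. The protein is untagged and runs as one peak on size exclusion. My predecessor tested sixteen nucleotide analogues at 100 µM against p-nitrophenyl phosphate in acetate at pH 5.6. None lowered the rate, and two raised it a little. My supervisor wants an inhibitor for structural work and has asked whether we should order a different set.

All sixteen verdicts come from pH 5.6, and two compounds evidently do something there. A stimulator in acid can be an inhibitor at pH 8, so ordering replacements is premature. Such reversal is thinly documented, and I need to check it directly. I will run the whole set in acetate at pH 5.6 and Tris at pH 8, allowing longer for the slower reactions. After quenching in NaOH and subtracting blanks, I will divide by each pH's own vehicle rate. Reproducible inhibition at either pH keeps a compound on my list.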